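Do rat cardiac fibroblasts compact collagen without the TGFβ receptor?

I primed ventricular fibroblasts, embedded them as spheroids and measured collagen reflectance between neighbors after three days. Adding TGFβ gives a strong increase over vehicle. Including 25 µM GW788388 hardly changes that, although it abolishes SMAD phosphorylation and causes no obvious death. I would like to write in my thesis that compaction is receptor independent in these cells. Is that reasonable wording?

That conclusion could credit your cells with something your inhibitor is doing. In human skin fibroblasts, GW788388 and LY2109761 suppress remodeling at low micromolar concentrations but can lose that effect above about 10 µM. LY2109761 works near 2 µM, while 20 µM provokes remodeling through MEK–ERK without any added TGFβ. Neither a SMAD blot nor a death stain warns you.

Repeat the reflectance assay with a threefold dilution series from your present dose down to about 0.3 µM. Pretreat for 90 minutes and hold DMSO constant at 0.2% or less. Crucially, give a parallel set of gels the inhibitor without TGFβ. If spheroids are scarce, try 2 and 5 µM with TGFβ, plus 25 µM alone, alongside your existing controls.

Plot the individual doses without forcing a sigmoid. A dip followed by a rise points to overdosing, and drug-only reflectance above vehicle shows stimulation. Use the lowest nontoxic concentration that suppresses both SMAD and compaction without activating ERK.

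The ERK explanation has not been established for your compound or cells, so blot phospho-ERK and total ERK too.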